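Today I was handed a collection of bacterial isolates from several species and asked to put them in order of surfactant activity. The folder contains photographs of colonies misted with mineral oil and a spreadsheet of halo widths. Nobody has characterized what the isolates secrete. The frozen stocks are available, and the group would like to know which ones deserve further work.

Before sorting that spreadsheet, I should think about what makes a halo wide. The surfactant has to get there. Different species may make molecules with different mobility, so I could bury an active isolate simply because its product stays put. More sprayed plates would repeat the same error.

I need to sample the colonies themselves. I will regrow everything on duplicate plates from three independent cultures and keep one set for fresh halos. Each colony from the other set goes into 500 µL of sterile water for 10 seconds of vortexing. I will then set 20 µL on flat Parafilm and photograph it at one minute, with water and 1% SDS as controls. A wider drop means more activity. If growth is uneven, I will equalize optical densities first.

I don't know how often halos mislead, so I will plot drop diameter against halo width to see for myself. Agreement would justify one ranking. Otherwise I will retest the mismatches and hand over two rankings, one for surface reach and one for extractable activity. Neither measures concentration.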